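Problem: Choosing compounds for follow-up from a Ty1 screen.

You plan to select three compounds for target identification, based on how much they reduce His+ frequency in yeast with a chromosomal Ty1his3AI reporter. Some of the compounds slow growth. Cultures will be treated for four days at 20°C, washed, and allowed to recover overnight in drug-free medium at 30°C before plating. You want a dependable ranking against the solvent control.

Rank the compounds using mid-exponential cultures plated directly after washing. Begin at 5,000 cells/mL at 20°C, harvest the solvent control at about two days, and let slowed cultures reach the same density. Divide each treated His+ frequency by the control frequency, and record phase and doublings.

The longer schedule assumes that His+ cells keep their share of the population. In the BY4741/BY4742 background, however, entering stationary phase can cut the apparent rate about sixfold, and a night of regrowth at 30°C can deplete the His+ fraction of density-fractionated stationary cells. The mechanism is unresolved. If such losses differ among your treatments, they could reorder the shortlist. Earlier harvest gives larger values, though not demonstrably truer ones.

If rescheduling the screen would be expensive, first test replicates of the control and one leading compound during mid-exponential growth, at saturation, and after recovery. Keep the schedule if frequencies hold or rise as expected, and standardize it if they fall equally. If they fall unequally, choose your three compounds from directly plated cultures with matched doublings.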